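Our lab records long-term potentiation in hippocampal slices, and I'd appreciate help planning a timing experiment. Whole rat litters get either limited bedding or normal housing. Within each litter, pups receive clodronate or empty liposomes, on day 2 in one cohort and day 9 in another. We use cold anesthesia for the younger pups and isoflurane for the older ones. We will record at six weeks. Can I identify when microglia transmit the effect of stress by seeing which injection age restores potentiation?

You first need to know whether limited bedding reduces potentiation in rats that were never injected. Newborn microglia take up empty liposomes and can change in response, while anesthesia and the needle add further challenges. An apparent sensitive period could simply be the age at which your treatment combines with stress. Clodronate would prevent that joint effect as well, and littermate controls won't expose it, because every littermate gets liposomes.

1. Make the most important change first. At both ages and in both housing conditions, allocate pups to no injection, saline, empty liposomes or clodronate. Comparing the first two isolates the procedure, and comparing the middle two isolates the liposomes.

2. Collect extra brains roughly 24 hours after saline or empty liposomes at each age. Score the percentage of microglia without branches, which can move even when mean branching does not. Either a rise or a fall matters.

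3. For each treatment, age and sex, compute D = mean potentiation after limited bedding − mean potentiation after normal housing. Account for slices sharing a rat and rats sharing a litter. Estimate D(saline) − D(uninjected), D(empty) − D(saline) and D(clodronate) − D(empty), each with a confidence interval.

4. Read the controls before the rescue. If all three lose similar amounts of potentiation and clodronate lessens the loss, microglial involvement in stress itself is supported. A loss peculiar to empty liposomes suggests the vehicle contributes. A loss shared only with saline points to the procedure.

5. Use one anesthetic at both ages if feasible, and see whether the bedding effect reproduces across vehicle cohorts. At present, age, cohort and anesthetic all change together.

6. Count microglia over the following days to learn what period you actually depleted, and check whether clodronate alters potentiation in normally housed rats.

The idea that stress and liposomes act together is a hypothesis with little direct support. These groups will test it in your preparation.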